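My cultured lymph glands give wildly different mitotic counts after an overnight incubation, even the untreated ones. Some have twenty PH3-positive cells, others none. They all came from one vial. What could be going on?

Most likely the larvae differed in age. One vial can span days of egg laying, and lymph gland proliferation changes considerably through third instar.

- For tighter staging, collect larvae within two to four hours of hatching and rear them uncrowded.
- Dissection damage comes next. Leave glands attached to the dorsal vessel and brain, and exclude torn lobes.
- Overnight culture may be marginal, so use shallow medium in a humid chamber and shorten the incubation if counts collapse.
- PH3 catches only a brief window. Count whole lobes, normalize to nuclei, and add a one-hour EdU pulse.

Fix about ten glands each at zero, four and sixteen hours. Scatter from the start points to staging, while scatter that develops later implicates damage or culture. Include a fresh wing disc in each stain to catch false zeros.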